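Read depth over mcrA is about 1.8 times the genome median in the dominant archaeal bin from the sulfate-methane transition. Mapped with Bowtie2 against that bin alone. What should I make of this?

Most likely, reads from other organisms are piling onto your mcrA. With only one bin in the index, reads from related ANME or methanogens have nowhere better to go, and conserved genes attract them. I wouldn't interpret it as copy number yet.

The causes worth considering, in order, are these:

1. Relatives are cross-mapping. Expect mismatched reads and raised depth over other conserved genes too. Remap against the whole assembly, including unbinned contigs, then keep proper pairs at 95% identity or better, using CoverM filter, for example. If the ratio falls towards 1 and the reads move to other organisms' contigs, you have your answer.
2. Two similar copies collapsed in assembly. This would give nearly double depth that survives remapping, with fairly sharp boundaries and read pairs leading into two different sets of flanks. Some methanogens carry two Mcr isoenzymes, though these usually differ enough to assemble separately. Some ANME-1 MAGs carry a highly similar, truncated second mcrA, which can be the only one annotated. If yours is ANME-1 with a lone mcrA of about 1.4 kb, look for flanking XerC/XerD integrases and run blastx from mcrG to the contig end for a remnant of the operon copy. Check the graph in Bandage and try reassembling the bin's reads.
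3. The contig is misbinned or shared between strains. Here, the whole contig will usually be elevated. Check its taxonomy, composition and coverage across any other samples, and reassign it if they disagree with the bin.
4. It is ordinary coverage variation. Calculate depth for every gene, and if plenty with similar length and GC content reach 1.8 times the median, mcrA isn't exceptional.

Do the remapping first, then view mcrA with about 10 kb on either side in IGV. Compare mcrB and mcrG, since a duplicated operon should raise them too, while an extra mcrA alone would not. Apply the same filters to the gene and the genome median, and don't rely on MAPQ against the lone bin, because a foreign read can map uniquely there.

If the excess survives and copy number matters, long reads spanning the locus are the best test. Assuming these are DNA reads, the extra depth says nothing about expression or methane oxidation rate.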